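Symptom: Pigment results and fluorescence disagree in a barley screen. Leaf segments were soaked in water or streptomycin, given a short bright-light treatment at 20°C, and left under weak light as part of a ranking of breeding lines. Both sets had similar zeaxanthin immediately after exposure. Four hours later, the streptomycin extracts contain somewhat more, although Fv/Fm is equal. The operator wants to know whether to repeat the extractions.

This pattern can arise when streptomycin slows the conversion of zeaxanthin back to violaxanthin without causing detectable extra photoinhibition. The responsible epoxidase comes from a nuclear gene, but it may respond to interrupted photosystem II repair before fluorescence changes. Equal Fv/Fm is therefore no reason to reject the extracts.

First remove differences in extraction yield by calculating 100 × (Z + 0.5A)/(V + A + Z) from zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V). Plot this percentage over time for each line and treatment. Confirm that all segments recovered at 10–20 µmol photons m⁻² s⁻¹, since the enzyme needs light for full activity.

If the curves start together and the treated one ends around ten points higher, reduced epoxidation is plausible. Keep those data, and rank the lines for normal pigment recovery using water-treated segments.

Support for this effect is narrow and species may differ, so confirm it in independent barley plants. Do not label it enzyme degradation without immunoblots of total leaf extracts, as that is known only under severe, cold stress.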